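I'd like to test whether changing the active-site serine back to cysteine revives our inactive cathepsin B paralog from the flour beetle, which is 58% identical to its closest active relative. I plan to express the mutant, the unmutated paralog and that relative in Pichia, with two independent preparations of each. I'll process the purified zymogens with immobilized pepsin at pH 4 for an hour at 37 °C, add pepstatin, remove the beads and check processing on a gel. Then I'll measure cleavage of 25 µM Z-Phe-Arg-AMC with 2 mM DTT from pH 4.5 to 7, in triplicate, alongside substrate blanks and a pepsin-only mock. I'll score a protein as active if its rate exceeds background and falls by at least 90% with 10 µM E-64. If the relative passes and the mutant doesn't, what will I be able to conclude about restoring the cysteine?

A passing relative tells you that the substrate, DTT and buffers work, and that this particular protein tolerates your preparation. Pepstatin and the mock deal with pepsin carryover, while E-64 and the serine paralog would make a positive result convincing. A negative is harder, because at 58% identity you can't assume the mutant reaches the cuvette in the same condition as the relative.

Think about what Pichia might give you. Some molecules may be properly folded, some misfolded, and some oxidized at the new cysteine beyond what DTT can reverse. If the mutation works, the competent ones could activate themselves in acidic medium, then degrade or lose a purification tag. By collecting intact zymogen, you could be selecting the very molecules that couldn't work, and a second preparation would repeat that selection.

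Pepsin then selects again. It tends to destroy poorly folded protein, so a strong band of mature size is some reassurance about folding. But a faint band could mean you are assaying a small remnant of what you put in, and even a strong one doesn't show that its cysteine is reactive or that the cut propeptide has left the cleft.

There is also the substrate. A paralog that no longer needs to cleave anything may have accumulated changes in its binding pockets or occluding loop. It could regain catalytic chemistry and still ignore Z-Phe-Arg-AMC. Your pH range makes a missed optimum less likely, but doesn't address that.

Could the mutant cleave the substrate and still fail your test? E-64 has to bind in that same altered cleft, so a revived enzyme might fall well short of 90% inhibition and be scored as dead. It might also digest itself during an hour at pH 4 and 37 °C. The relative passing excludes neither possibility, so a failure under this plan would not show that restoring the cysteine had failed.

I would activate at room temperature, sample from the first few minutes through the hour, and assay each aliquot immediately after adding pepstatin and removing the beads. Use the time of peak activity. Call the enzyme revived if both mutant preparations cleave substrate while the identically treated serine parent and the mock stay at background, with your gel confirming that the parent survived processing. That comparison addresses contamination, so E-64 sensitivity can be reported separately without deciding the result. If nothing appears at any time, conclude only that the recovered protein does not detectably cleave this substrate.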